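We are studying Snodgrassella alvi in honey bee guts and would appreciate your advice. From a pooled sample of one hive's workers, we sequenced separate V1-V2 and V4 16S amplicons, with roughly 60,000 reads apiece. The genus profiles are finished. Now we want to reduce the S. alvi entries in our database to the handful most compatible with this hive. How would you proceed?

I would let V1-V2, V4 and their joint reconstruction compete. The joint model has to explain how many reads each region produced, so primer bias and sequencing errors can make it enlist extra entries. It wins on average, but S. alvi could easily be an exception.

1. Match the database to your primers and read length, permitting two mismatches per primer.
2. Drop reads below 0.01% of their region, and references that lack reads despite perfect primer matches there.
3. Run a mixture model such as SMURF on the complete gut community in all three configurations, with fixed settings.
4. Take every S. alvi group, apportion its frequency equally among its entries, and convert these to within-species proportions p.
5. Report exp(−Σ p ln p) for each configuration. The smallest effective candidate number marks your tentative shortlist.

Should one region win, check for imbalanced S. alvi counts and joint additions that amplify in a single region. A short list may still be mistaken, so compare it with both read sets and preferably an isolate's full-length Sanger sequence.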